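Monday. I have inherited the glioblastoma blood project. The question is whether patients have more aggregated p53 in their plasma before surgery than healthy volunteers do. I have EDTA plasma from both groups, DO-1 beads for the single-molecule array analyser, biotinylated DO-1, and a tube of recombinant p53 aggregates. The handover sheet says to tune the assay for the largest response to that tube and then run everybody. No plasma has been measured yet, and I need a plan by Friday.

What would this sandwich actually count? It would count anything with two accessible DO-1 sites. That excludes monomers, but p53 normally assembles into dimers and tetramers, and I cannot assume they fall apart in plasma. My volunteers could read nearly as high as the patients. Tuning on the recombinant tube would never warn me, and would probably favour DO-1.

I need detection to depend on unfolding, so I will order biotinylated PAb240 and keep the beads. The first experiment will put both detectors against ten patients and ten volunteers with matching collection procedures. I will choose on group separation and volunteers sitting near the blank, and accept fewer enzymes per bead.

For starting conditions, I will bath-sonicate 20 µL plasma in ice water for five minutes, add 80 µL diluent, and capture for 30 minutes at 30°C. Then come 0.3 µg/mL detector and 150 pM streptavidin-β-galactosidase, for ten minutes each, with washes after every step.

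Any separation must survive normalisation to total protein, and I will check extreme readings for anti-mouse antibodies. I must also word the report carefully, since unfolded monomers can contribute to PAb240 signal.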